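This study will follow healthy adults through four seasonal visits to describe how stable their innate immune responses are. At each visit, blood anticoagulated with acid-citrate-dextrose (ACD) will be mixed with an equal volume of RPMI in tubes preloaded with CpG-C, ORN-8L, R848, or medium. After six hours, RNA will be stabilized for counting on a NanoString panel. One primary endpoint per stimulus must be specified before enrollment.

Use an IL-1/NF-κB score as the primary endpoint for both CpG-C and ORN-8L. In this matrix and time window, these oligonucleotides are expected to induce mainly inflammation, with weak or absent interferon-stimulated genes. An interferon endpoint borrowed from mononuclear cell (PBMC) cultures could leave us tracking noise across seasons. Small molecules such as R848 and R837 do induce interferon in this preparation, so R848 will carry the interferon endpoint, with inflammation expected alongside it.

Divide normalized counts by those in the same participant's medium tube from the same visit. The inflammatory score is the percentage of IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA with a ratio of at least two. Score IFIT1, ISG15, MX1, and RSAD2 separately by the same rule.

Because support is limited and findings differ between laboratories, confirm these assignments before locking the plan. Titrate endotoxin-tested oligonucleotides in donor-matched blood and PBMCs, including R848 and recombinant IFN-α as controls for interferon production and responsiveness. Add an oligonucleotide interferon endpoint only if this pilot demonstrates the response in blood.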